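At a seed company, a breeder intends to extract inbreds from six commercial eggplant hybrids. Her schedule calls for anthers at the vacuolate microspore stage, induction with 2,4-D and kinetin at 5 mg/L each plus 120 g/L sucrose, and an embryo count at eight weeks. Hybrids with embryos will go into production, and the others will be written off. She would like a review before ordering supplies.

Her staging is sound, but a hybrid that makes callus without embryos should not be written off yet. In some backcrosses of eggplant with Solanum elaeagnifolium, that outcome depends on the induction medium, and another recipe brings embryos in about a month. Commercial hybrids may or may not follow suit, which justifies a modest comparison before any bulk order.

She should buy enough to make a pilot batch containing, per litre, 2.2 g MS with vitamins, 15 g sucrose, 2 mg zeatin riboside and 7 g Gelrite. Merely adding the hormone to her present medium would not test this recipe. Each bud should supply anthers to both media, with all later handling matched. She should add a count at one month and list callus separately at both dates. Regenerants need flow cytometry, and diploids need markers showing that the hybrid's heterozygosity is essentially gone.

Where the new recipe wins on microspore-derived embryos, she should adopt it and size production from her own yields. For the remaining hybrids, she should keep her current medium and regenerate any callus before giving up.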